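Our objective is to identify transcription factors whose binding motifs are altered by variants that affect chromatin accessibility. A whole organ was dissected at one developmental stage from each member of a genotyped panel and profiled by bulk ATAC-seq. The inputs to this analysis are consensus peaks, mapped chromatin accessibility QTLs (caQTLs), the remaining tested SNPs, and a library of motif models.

Enrichment will be assessed separately within each cell type's accessible regions. An organ-wide comparison favors factors active everywhere, because irrelevant caQTLs and nonfunctional matches weaken the signal of those acting in few cells.

Regions will come from a single-cell ATAC atlas of the same organ and stage, which can be independent of the panel. Where differentiation is continuous, topic modeling will group co-accessible regions. Batch topics will be dropped, and broadly open regions will form their own sets.

Each set will supply both its caQTLs and its non-associated controls. Restricting the caQTLs alone would confound genetic effects with the cell type's usual motif composition.

A motif will count as altered when its allelic scores differ by more than 2, with adjacent thresholds also examined. Fisher's exact test will compare alteration between caQTLs and controls, with correction over every motif and set pairing. Redundant motifs will be grouped.

A covariate-matched pooled test will capture broad factors and show what the separate tests add, since that benefit has not been widely established. Hits will require binding or perturbation evidence.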